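When does a sample stop changing? A compound left for weeks to crystallise from ethanol and water can occasionally have its normally stable trifluoromethyl group converted into an acid group. The crystals look fine, but no longer contain the original substance.

Refrigerated cattle blood changes faster. Its neutrophils, short-lived defensive cells, start dying within hours, so evening assays understate their morning condition. Both measurements include whatever happened during the wait.

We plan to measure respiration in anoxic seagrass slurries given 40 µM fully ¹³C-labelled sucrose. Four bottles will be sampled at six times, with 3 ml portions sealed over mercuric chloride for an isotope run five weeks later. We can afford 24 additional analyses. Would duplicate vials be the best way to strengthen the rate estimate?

These vials also wait with their ingredients together, so any continuing reaction will inflate the product.

| Case | Trusted safeguard | Change while waiting |
|---|---|---|
| Crystals | Stable group | Acid forms |
| Blood | Cold | Cells die |
| Slurry | Poison | Sucrose becomes ¹³CO₂ |

In the slurry, the trouble is cells staying active, which happens sometimes despite heavy mercury doses. Inflated early points lower the fitted rate, and inflated late points raise it. Duplicates could agree and both be wrong.

Spend the extra analyses on sucrose. At all six times, starting at zero, immediately freeze an unpoisoned 2 ml from each bottle at −20 °C. Measure labelled sucrose by gas chromatography–mass spectrometry, and require that:

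excess inorganic ¹³C ≤ 12 × (initial − remaining labelled sucrose).

Shortfalls are normal, since carbon also enters biomass and fermentation products, so small failures can pass. Report vials that break the limit beyond measurement error, and fit the rate without them.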